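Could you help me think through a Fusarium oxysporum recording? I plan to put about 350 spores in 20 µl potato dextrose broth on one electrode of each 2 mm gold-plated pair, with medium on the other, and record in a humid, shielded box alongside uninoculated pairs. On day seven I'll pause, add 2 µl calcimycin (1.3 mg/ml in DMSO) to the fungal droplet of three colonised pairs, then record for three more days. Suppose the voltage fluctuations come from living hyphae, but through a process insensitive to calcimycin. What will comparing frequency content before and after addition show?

The electrodes report a voltage difference between two sides, so anything that changes the hyphae or the electrode interface on one side enters the signal. Adding 2 µl to 20 µl gives roughly 9% DMSO, which stays in the droplet. That is enough to disturb membranes and inhibit fungal growth, and it also changes the liquid contacting one electrode.

The spectrum will therefore probably change even though the process ignores calcimycin, most likely with a brief addition artefact followed by weaker fluctuations. You could mistake this for a calcium effect, and untreated uninoculated pairs would not expose the error. Give matched colonised pairs DMSO alone, and preferably keep the solvent below 1%.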